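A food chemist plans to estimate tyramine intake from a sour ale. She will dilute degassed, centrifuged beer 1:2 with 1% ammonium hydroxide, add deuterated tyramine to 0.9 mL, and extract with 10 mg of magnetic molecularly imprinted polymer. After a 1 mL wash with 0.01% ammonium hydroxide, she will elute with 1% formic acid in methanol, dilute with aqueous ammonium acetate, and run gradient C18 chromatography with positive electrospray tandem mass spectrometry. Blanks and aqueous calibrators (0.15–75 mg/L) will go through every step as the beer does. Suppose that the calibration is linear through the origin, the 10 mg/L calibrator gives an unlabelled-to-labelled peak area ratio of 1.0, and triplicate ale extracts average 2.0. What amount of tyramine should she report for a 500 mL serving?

She should report about 10 mg of tyramine per 500 mL serving.

The calibration is linear through the origin, so a ratio of 2.0 corresponds to 20 mg/L, and 20 mg/L × 0.500 L gives 10 mg. No dilution factor is needed, because the calibrators were diluted and extracted exactly as the beer was.

Since the calibrators are aqueous, it is reasonable to ask whether beer components that survive the cleanup could suppress or enhance ionisation. To change the result, they would have to affect tyramine differently from its deuterated form. The two have nearly identical chemistry and elute essentially together, so they meet the same conditions in the electrospray source. If the ale halved both signals, their ratio would still be 2.0, and at over a hundred times the lowest calibrator there would be ample signal left. Because the standard goes in before extraction, it also corrects for any lower recovery from the sour ale. The aqueous calibration therefore applies to this beer.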